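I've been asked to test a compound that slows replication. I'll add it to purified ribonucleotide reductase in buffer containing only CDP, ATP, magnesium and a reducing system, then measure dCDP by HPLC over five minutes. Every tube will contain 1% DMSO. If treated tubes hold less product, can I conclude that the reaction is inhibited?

Solvent effects come to mind first, but the DMSO is matched throughout. I am, though, reading production from an amount, and that misleads whenever removal changes too. In cells, slowed replication can leave dNTPs piling up, while death or rising NTPs can make them look scarce. Labs disagree on the pattern, so any claim about cellular pools would need its own check.

Those effects require DNA synthesis or cells, and my tubes have neither. Nothing consumes the dCDP, so less found means less made. I'll compare initial rates with the solvent control as usual, and report a lower slope as inhibition of the reaction in vitro.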